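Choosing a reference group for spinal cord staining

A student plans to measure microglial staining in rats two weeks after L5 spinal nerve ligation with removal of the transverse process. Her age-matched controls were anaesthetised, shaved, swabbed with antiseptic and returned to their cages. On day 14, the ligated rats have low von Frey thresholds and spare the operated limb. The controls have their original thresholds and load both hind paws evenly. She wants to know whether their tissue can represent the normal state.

It can. The deciding question is whether the controls had an injury from which to recover.

Doubt arises when a sham operation exposes the nerve and removes bone. Two weeks later, such rats may have normal thresholds and weight bearing while still overreacting to painful forces on the operated side. A threshold test misses this hyperalgesia because it records only where withdrawal begins. Those shams need their responses graded well above threshold, and the change in area under the response curve compared with that of naive rats. Laboratories differ on whether the effect appears, so anyone using such shams should check their own.

These controls, however, were only anaesthetised, shaved and swabbed. With no muscle retracted and no bone removed, they have no surgical injury to leave them sensitised. The student should report the thresholds and weight bearing, process both groups' sections together, and compare staining as planned, with the rat as the unit of analysis. The difference will describe the effect of the whole ligation procedure, including the surgical approach.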